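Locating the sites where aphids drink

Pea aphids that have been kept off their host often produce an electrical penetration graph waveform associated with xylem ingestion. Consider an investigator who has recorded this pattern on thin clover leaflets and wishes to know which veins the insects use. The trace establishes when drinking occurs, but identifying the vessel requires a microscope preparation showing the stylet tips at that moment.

Freeze the preparation by pouring liquid nitrogen on top of the leaflet while the aphid hangs below, still producing the waveform. The blade takes the force of the liquid. Pouring on the insect itself, although apparently quicker, tends to dislodge it and withdraw the stylets from the vessel. Shielded preparations also fail often, so allow at least two or three freezes per specimen required. Because the practice derives from experience with small aphids on melon, and its benefit is unquantified, verify stylet retention and tissue quality with this larger species.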